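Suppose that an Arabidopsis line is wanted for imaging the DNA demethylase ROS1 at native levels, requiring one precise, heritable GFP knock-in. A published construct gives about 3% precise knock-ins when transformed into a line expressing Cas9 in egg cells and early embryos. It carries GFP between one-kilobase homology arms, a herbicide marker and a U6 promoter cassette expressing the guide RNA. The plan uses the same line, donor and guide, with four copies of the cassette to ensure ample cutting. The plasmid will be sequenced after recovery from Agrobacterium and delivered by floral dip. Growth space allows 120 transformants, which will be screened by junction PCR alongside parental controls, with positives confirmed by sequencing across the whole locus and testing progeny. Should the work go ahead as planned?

At 3%, 120 transformants should yield 3.6 precise knock-ins, and the chance of getting none is 0.97 to the power of 120, about 2.6%. That is comfortable, but does the rate carry over? The line, donor and guide are unchanged, leaving the four cassettes as the one departure from the construct that earned it.

Could the repeats recombine? They can in bacteria, but sequencing the plasmid recovered from Agrobacterium should expose any substantial rearrangement. Could random insertions masquerade as knock-ins? Parental controls, sequencing across the locus and progeny testing deal with that.

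What happens to the repeats inside the plant, where plasmid sequencing tells me nothing? T-DNA often integrates in several copies, sometimes inverted, so four identical cassettes could become eight or twelve. Such arrays can trigger small RNA production and DNA methylation in Arabidopsis, and because every copy has the same promoter, silencing could affect them all. Editing immediately after delivery might escape, but later cutting in the embryo could fall. Four copies therefore need not mean more guide.

Even if they do, would more guide mean more knock-ins? Only if guide is limiting, rather than Cas9, donor availability or homologous repair. Most plant breaks are repaired by end joining, and an indel that destroys the target removes that allele's chance of a knock-in. Extra cutting might help, but it might also use up targets before the donor is engaged. How do the stakes compare? Doubling the rate would improve the chance of success by under three percentage points. Halving it would raise the chance of finding nothing to 16%, and a fall to 1% would raise it to 30%, with no space for more plants.

I would use the published single-cassette construct and keep the rest of the plan. Reduced efficiency with four copies is a plausible risk rather than a certainty, but I am confident that it is not worth taking when only one line is needed.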